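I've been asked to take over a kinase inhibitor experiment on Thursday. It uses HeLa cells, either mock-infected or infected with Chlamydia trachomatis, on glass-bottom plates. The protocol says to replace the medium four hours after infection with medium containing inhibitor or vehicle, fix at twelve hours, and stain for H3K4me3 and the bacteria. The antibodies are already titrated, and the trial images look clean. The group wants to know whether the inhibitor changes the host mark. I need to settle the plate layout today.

Above all, I'll give the inhibitor and vehicle wells identical medium changes, with the same warmed batch, volume, solvent concentration, and timing. That applies to both infected and mock cells.

Could the change itself cost me signal? It could if I were feeding at 24 hours and fixing at 48. Hypermethylation builds late in this infection, and fresh medium partly suppresses it, so even a matched vehicle control shows a weakened phenotype. For that schedule I'd add stock to the old medium and leave some wells alone.

But I'm fixing at twelve hours, when hypermethylation is rare. This experiment ends well before the late phenotype develops, and it only asks how inhibitor differs from vehicle. The protocol can stand.

That makes four groups in triplicate, or twelve wells. I'll measure H3K4me3 nucleus by nucleus, keep bacterial DNA out of the masks, and use the bacterial stain to check that infection is comparable. Then I'll make the ordinary comparison with vehicle.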